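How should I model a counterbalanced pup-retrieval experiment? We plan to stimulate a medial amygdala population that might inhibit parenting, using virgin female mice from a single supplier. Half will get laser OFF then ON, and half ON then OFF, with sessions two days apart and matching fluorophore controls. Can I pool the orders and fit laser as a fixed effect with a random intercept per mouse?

Best answer: Pooling assumes that a treatment works equally well whichever condition came before it. That is doubtful whenever the control condition teaches something lasting. Counterbalancing can even out a simple practice gain, but it cannot restore sensitivity that practice has removed. Your OFF-first females get to parent undisturbed before they are ever stimulated. If that makes them resistant, half your cohort will dilute the effect, and you might dismiss a circuit that matters.

This can happen with perifornical Ucn3 neurons, where one unstimulated first encounter can leave virgins parental in spite of later activation. Learning is the probable cause. The evidence is sparse and comes from that circuit alone, so treat it as a possibility to check in yours.

Pilot both orders without pooling them. Keep the mice pup-naive, habituating them only to the room and tether, and extend the ON-first arm to ON, OFF, ON. Match order and light delivery in the controls. Use five-minute tests, stop at any bite, and retain non-retrievers with censored latencies. Within each order, test group by session. With Ucn3 stimulation the deficit falls mainly in the second ON session, which your two-session plan would never reach. If suppression appears only in the ON-first arm, use ON, OFF, ON for the whole main cohort.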